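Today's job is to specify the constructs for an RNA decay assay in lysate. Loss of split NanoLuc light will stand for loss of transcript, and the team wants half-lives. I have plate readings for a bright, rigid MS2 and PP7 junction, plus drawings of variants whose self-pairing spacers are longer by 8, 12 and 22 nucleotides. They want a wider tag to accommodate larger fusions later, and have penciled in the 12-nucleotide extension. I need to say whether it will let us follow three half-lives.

Three half-lives leave an eighth of the RNA, so an eighth of the starting net signal must still be distinguishable from background. That depends above all on which way the hairpins face.

Twelve times 33 degrees suggests a comfortable full turn, but these nucleotides pair with each other, and twist is counted per pair. I will first fold the whole tags and count the pairs gained over the bright one. I expect 4, 6 and 11. At 33 degrees and 0.28 nm each, that means about 130, 200 and 360 degrees, with extensions of 1.1, 1.7 and 3.1 nm.

Orientation outranks distance. Both shorter variants lie near a half turn and may start at background, leaving no decay curve to fit. Flexible protein linkers are unlikely to save them. The longest comes back into phase and should merely be dimmer than the reference, so it is my provisional choice.

The angles are rough, and the reasoning has support from only one family of junctions. I will request a series from 0 to 24 added nucleotides, two at a time, and look for a dip and recovery, which distance alone would not produce. Dark members get a folding check. I will test both hairpin orders before spending time on stems or linkers, and repeat the nearby spacers when the larger fusions arrive.

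For the readings, I want low-affinity SmBiT, with results divided by those of reporter without RNA. Single-hairpin and binding-defective controls should be dark, and a flexible tag will show whether rigidity is helping. I will titrate the RNA and compare designs at the same amounts. Excess RNA splits the halves between molecules, so the decay assay must start where light is proportional to RNA.

I will advise against the 12, and approve the best longer tag only if an eightfold RNA dilution still reads clearly above background.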